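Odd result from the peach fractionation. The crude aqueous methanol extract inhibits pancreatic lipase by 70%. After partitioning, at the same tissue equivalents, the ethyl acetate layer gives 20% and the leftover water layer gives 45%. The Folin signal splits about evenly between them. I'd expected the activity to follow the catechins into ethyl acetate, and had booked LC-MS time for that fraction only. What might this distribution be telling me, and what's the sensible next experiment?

My best bet is that much of the activity comes from larger procyanidins. Ethyl acetate takes up catechins and small oligomers but leaves most longer ones in the water, and these are generally stronger lipase inhibitors. Put the aqueous fraction and the crude on your LC-MS booking too.

The 20% and 45% are roughly compatible with the crude's 70%, so there's no need to invoke synergy, although percentage inhibition isn't strictly additive. The even Folin split says little about potency, especially as ascorbate and sugars contribute to the aqueous reading.

The next possibility is smaller polar phenolics, such as chlorogenic acids, which partition poorly unless acidified. Fruit acids lowering the assay pH, or pectin disturbing the substrate emulsion, could also contribute. So could protein, which wouldn't enter the ethyl acetate. Apple's thaumatin-like protein survives aqueous methanol extraction and appears to inhibit some enzymes, though that may not hold for peach or lipase. Check the pH of the complete assay mixture first, and run enzyme-free blanks and a partitioned solvent blank, since the water layer retains ethyl acetate.

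The experiment I'd do next is tannin depletion. Treat an aqueous aliquot with PVPP at about 50 mg/mL for 15 minutes, spin, and assay it beside untreated material and a PVPP-treated blank. Check both samples for protein too, running the equivalent of 20 to 35 mg of flesh on reducing 15% SDS-PAGE with Coomassie staining. Activity lost without loss of a protein band implicates phenolics, though not tannins alone. In that case, load more onto Sephadex LH-20, wash with water, elute smaller phenolics with 50% methanol, and release the larger procyanidins with 70% acetone. Remove the solvents and assay dilution series at equal tissue equivalents, including a recombined sample to check recovery. If activity survives PVPP, precipitate polysaccharides with four volumes of ethanol and test both pellet and supernatant. Protein can end up in either, so if you saw a band, first isolate it by non-denaturing gel filtration and assay it separately.

Desalt the aqueous fraction by SPE before LC-MS. Large procyanidins ionise poorly and elute as a broad hump, so an unimpressive trace won't exclude them, and phloroglucinolysis will tell you more about their amount and average size. Before calling the inhibition specific, repeat the assay with added BSA and a matching control, since a marked drop suggests general protein binding.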